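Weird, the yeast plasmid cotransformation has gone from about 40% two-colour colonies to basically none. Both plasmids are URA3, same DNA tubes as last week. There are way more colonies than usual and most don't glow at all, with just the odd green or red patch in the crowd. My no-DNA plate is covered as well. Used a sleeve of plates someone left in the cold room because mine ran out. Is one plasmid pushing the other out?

No, the borrowed plates are almost certainly not selecting. Your no-DNA control is covered, so untransformed cells are growing and burying the real transformants, which are the odd green and red patches. The sleeve is probably YPD, complete medium or a different dropout that contains uracil.

To confirm, streak your untransformed parent on a borrowed plate and on a trusted or freshly poured SC minus uracil plate, with a known URA3 strain alongside. After two days at 30°C, parent growth on only the borrowed plate settles it. If it grows on both, your culture is probably contaminated or the wrong strain, so restart from the frozen stock.

Repeat the transformation with the same DNA on fresh minus uracil plates, including the no-DNA control. If you have leftover transformed cells in the fridge, plate those now. You can also rescue transformants by replica plating the crowded plates onto proper selection and restreaking for single colonies, but don't use those to measure the two-colour percentage.

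Because both plasmids carry URA3, a cell only needs to keep one, so colours can be lost gradually even on good plates. That doesn't explain this week's result, but if you need both maintained, move one to another marker your strain allows, such as LEU2 or HIS3.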